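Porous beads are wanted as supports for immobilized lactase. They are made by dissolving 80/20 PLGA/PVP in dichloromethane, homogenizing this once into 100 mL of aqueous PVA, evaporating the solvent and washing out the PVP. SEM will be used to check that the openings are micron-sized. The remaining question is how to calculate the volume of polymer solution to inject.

The usual calculation keeps dichloromethane below saturation, roughly 1–1.5% v/v, but this undershoots and leaves submicron pores. Each pore marks a PVP domain that both grew and stayed trapped. Plausibly, although this is untested, fast hardening prevents growth and slow hardening lets PVP escape. That implies an intermediate optimum, which in practice lies near 2–2.5%, with pores shrinking or vanishing from 3%. Hence oil volume = 0.02 × bath volume, or 2 mL here. The window is thinly documented, so confirm it by imaging beads made with 1.5, 2, 2.5 and 3 mL.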